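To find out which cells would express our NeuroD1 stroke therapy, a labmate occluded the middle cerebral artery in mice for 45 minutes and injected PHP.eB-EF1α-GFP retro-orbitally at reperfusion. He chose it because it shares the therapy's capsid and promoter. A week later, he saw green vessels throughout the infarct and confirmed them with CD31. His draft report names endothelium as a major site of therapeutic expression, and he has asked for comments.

The staining shows where the GFP vector is expressed, but the conclusion concerns a vector these mice never received. Using stroke animals was right, because injury can greatly increase endothelial labeling. Cargo matters as well. With NeuroD1 aboard, labeling at one week can be mostly neuronal, and a reporter can overstate the endothelial share by well over tenfold. Support for this comes from few animals and one design, so he should measure it directly.

The essential revision is to repeat the experiment with NeuroD1-GFP at the therapeutic dose, route and time, with stroke and healthy reporter groups beside it. He should harvest near days 3 and 7 and at the endpoint, and co-stain GFP and NeuroD1 with vascular, neuronal and glial markers. Densities and percentages belong in the report for core, peri-infarct and contralateral tissue. Since NeuroD1 might alter cell identity, he should add independent lineage tracing.

If the vessels turn out dark, he should sort CD31-positive cells regardless of GFP and assay cargo RNA and vector genomes before declaring them negative.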